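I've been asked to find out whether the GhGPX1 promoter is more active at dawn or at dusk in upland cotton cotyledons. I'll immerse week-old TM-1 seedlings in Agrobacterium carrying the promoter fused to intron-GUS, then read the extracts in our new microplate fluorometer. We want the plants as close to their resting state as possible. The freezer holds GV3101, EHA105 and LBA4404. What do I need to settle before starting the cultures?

The strain comes first, since it sets both signal and stress, whichever instrument reads the extracts. With this promoter, I can expect LBA4404 to give about four times the activity of EHA105 and ten times that of GV3101. But it also induces the wound marker GhWRKY40 most strongly, so picking the brightest strain works against having resting plants. Tween 20 raises signal without further inducing that marker, whereas Silwet L-77 raises both. I'd try LBA4404 if signal were limiting and stress irrelevant. Here stress matters, so I'll use EHA105 with 0.01% Tween 20.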